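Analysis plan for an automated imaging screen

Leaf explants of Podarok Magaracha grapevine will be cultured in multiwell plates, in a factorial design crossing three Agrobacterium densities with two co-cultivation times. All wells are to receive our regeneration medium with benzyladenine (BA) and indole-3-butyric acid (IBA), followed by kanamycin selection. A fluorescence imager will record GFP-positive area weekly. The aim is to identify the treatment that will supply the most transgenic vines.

Auxin identity has to enter the design before infection treatments are ranked. This cultivar regenerates well on BA and IBA when untransformed, but under kanamycin after inoculation it produces GFP-positive callus and no transgenic plants. Fluorescent area could therefore pick a winner among six treatments that all supply nothing. Higher IBA is no remedy, whereas indole-3-acetic acid (IAA) at about 0.4 mg/L in its place gives occasional transgenic shoots.

The base medium will accordingly contain 2.5 mg/L BA and 0.4 mg/L IAA, with selection and lighting held constant. Images will be reviewed to distinguish shoots from callus, and the primary outcome will be independent fluorescent shoots per inoculated explant. Confirmed plants will be tallied separately, because most shoots fail to elongate.

These doses work but are not an established optimum. Any later refinement will cross 0.1–0.5 mg/L IAA, in steps of 0.1, with 1.5–3.0 mg/L BA, in steps of 0.5, again on inoculated explants under selection. With shoots expected from a few percent of explants at most, we will run fewer treatments and give each several hundred explants.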